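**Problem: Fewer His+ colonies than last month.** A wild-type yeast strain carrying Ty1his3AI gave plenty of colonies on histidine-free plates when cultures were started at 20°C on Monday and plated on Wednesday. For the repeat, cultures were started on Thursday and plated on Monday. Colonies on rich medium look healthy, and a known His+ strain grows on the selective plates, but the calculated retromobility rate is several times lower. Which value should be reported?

**Likely cause:** The repeat probably reached stationary phase. Although insertions are heritable, the His+ fraction is not a running total of past events. Early stationary cultures can give apparent rates roughly sixfold below mid-exponential ones, depending on the background. Do not average the two runs.

**Remedy:**

1. From cells prepared at 30°C, start independent cultures at about 5,000 cells/mL and incubate them at 20°C.
2. Harvest at a measured density that your growth curve shows is clearly exponential, such as 10⁷ cells/mL. Wild type needs about two days.
3. Plate at once on histidine-free and rich media. Divide His+ counts by viable counts, correcting for dilution.
4. Check that doublings, g = log2(final viable density / initial viable density), agree between runs. Report the apparent rate with g and the harvest phase. Keep last month's value if those cultures were still exponential.

**Avoid:** Do not refresh the old cultures overnight at 30°C, because the His+ fraction drops further as they divide. If you need more colonies, use larger cultures and keep the same harvest density.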